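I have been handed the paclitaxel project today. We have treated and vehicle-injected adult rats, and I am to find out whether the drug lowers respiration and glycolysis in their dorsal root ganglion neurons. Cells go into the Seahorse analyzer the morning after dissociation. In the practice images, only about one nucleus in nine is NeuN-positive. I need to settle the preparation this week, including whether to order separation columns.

The columns can wait. Counting heads makes glia look important, yet these much larger neurons probably dominate even acidification. Evidence is slim, so I will check. Shortly after plating on bare plastic, I will wash the loosely attached neurons out of sister wells, then assay everything together next day. NeuN and DAPI must show that plenty of other cells stayed. For each readout, their share is the background-corrected washed/mixed rate ratio times the mixed/washed ratio of non-neuronal counts. If that cannot plausibly explain a paclitaxel effect, checking both groups, I will skip purification.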